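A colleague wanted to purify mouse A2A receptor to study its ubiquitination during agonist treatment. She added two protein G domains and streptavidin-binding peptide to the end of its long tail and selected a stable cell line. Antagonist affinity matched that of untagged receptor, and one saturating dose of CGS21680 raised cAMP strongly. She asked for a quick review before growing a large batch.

Checking binding and one high dose is customary, but both can miss lost potency. On human A2A, this tail cassette raises the cAMP EC50 roughly twentyfold without altering antagonist affinity. The short N-terminus tolerates it despite having no signal peptide.

She should build the N-terminal version and, because the mouse receptor needs its own confirmation, test both placements. That means full agonist curves in about three clones each, against untagged lines of similar Bmax. She should scale up only when EC50(tagged)/EC50(untagged) is near one and the maxima agree.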